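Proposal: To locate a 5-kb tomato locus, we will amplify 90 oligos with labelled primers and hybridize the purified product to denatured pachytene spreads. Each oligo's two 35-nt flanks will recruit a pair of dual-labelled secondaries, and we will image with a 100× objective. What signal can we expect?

Review: This design counts attachment points on one strand of a two-stranded reagent. When both strands settle on a target, the second brings attachment points of its own, which stay bare unless separately provided for.

Your product has four flank sequences and only two secondaries. Expect at most three dyes per strand on average, against a possible five. So small a locus could then be missed in many cells.

Please budget for four secondaries: both flanks and both reverse complements, shortened by 2 nt at the genomic side and labelled at each end with the primers' dye. Denature about 1 µL of a 10 µM premix with the probe, and hybridize overnight at 37°C. Despite being able to pair with one another, four outperform two on cucumber mitotic chromosomes. For tomato pachytene that remains an expectation, so add a pilot comparing zero, two and four at equal exposure.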